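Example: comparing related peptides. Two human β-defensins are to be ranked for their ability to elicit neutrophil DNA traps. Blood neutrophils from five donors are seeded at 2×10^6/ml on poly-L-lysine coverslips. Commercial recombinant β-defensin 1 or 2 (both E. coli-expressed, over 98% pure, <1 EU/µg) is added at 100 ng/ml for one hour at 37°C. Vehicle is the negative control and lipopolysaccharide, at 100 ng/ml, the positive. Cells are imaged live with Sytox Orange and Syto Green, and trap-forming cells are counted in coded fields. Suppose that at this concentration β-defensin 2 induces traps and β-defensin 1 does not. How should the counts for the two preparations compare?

Both peptides come from E. coli, so let's first ask whether endotoxin could make the inactive one look active. We add 0.1 µg of peptide per ml, at under 1 EU/µg, which gives less than 0.1 EU/ml. At roughly 0.1 ng per EU, that is below about 10 pg/ml of lipopolysaccharide, around ten thousand times less than our positive control. Traces can prime neutrophils under favourable conditions, but appreciable trap release within an hour generally takes far more. We would need contamination orders of magnitude above specification to spoil the ranking.

Next, could a cationic peptide simply permeabilise cells and let Sytox in? These peptides weigh roughly 4 to 5 kDa, so we have about 20 to 25 nM of each, well below the micromolar concentrations associated with membrane damage. Live imaging also lets us distinguish spread extracellular DNA from a compact dead nucleus.

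Finally, poly-L-lysine and handling may provoke some traps by themselves. That background would have to be very high to hide induction, which is unlikely in fresh cells over one hour, and the vehicle coverslips measure it for each donor.

We should therefore count a higher percentage of trap-forming cells with β-defensin 2 than with β-defensin 1, which should sit at about the vehicle level. Lipopolysaccharide should also exceed vehicle, although its one-hour response may be modest and vary between donors. Comparing within donors, we can rank β-defensin 2 above β-defensin 1 at this concentration and exposure time.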